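A vehicle control cannot separate a drug's advertised action from its other effects on your readout.

Valinomycin, for example, is added to membrane vesicles to release a charge-moving enzyme from the voltage it builds up. It can also slow the enzyme itself, so the effects cancel and the enzyme seems to move no charge.

Ivermectin is given to switch off mouse neurons bearing an introduced channel. Large doses promote wakefulness by themselves, so a sleepless animal may tell you nothing about those neurons. Users should read the following request with both cases in mind.

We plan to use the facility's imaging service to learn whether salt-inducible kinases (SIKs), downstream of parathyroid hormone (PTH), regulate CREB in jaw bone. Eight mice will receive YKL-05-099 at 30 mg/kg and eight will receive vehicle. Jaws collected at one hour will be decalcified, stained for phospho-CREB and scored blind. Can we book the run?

Again, everything one compound does would be attributed to its target. Here the extra action may arrive through the blood, so testing isolated enzyme, which exposes valinomycin, would miss it. PTH increases jaw phospho-CREB staining, and brighter nuclei could be wrongly ascribed to local SIKs.

Please extend the design first. This downstream inhibitor can raise PTH, the probable reason for its hormone-sized phospho-CREB response in kidney. Evidence across labs is mixed, and jaw needs its own check. Collect serum for PTH from 30 minutes to 24 hours, including one and three hours. Add a timed PTH control and the unrelated inhibitor SK-124, confirming that it mobilises the SIK substrate CRTC2. Report staining confined to the PTH and PTH-raising treatments as probably indirect.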